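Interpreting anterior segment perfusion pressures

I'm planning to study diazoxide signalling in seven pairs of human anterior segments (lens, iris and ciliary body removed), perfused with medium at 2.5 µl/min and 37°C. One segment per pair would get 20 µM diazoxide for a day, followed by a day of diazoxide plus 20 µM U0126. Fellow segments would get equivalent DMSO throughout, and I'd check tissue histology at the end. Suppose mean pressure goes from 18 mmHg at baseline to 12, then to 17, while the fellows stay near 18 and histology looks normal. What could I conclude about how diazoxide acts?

At constant inflow, pressure reports outflow resistance. With the ciliary body removed, secretion plays no part, and medium leaves mainly through the trabecular meshwork, Schlemm's canal and distal channels. Pressures of 18, 12 and 17 mmHg correspond to facilities of about 0.14, 0.21 and 0.15 µl/min/mmHg, a 50% gain that is then almost entirely lost.

Fluid could instead escape through a leak or damaged tissue, but such a route would hardly open only with diazoxide and close with U0126. Stable fellows and normal histology also argue against deterioration. The response could fade spontaneously, although drug is continually replenished, and nearly complete desensitisation would have to coincide with the second day.

U0126 might also raise resistance independently. To explain the whole reversal, it would have to drive an otherwise untreated segment from 18 to roughly 23–26 mmHg within a day, depending on whether the effects add or multiply. MEK inhibition can reduce matrix turnover, but that should build resistance gradually, and it is not an obvious stimulus for meshwork contraction. A large independent effect that happens to restore baseline is therefore less likely than interruption of the diazoxide response, though only U0126 alone, for example given to the fellows afterwards, would test it directly.

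The reasonable conclusion is that diazoxide increases conventional outflow facility, and that sustaining this effect probably requires MEK–ERK signalling. The pressures do not establish that diazoxide activates ERK, which cells respond, or that ATP-sensitive potassium channels start the process. Those claims would need tissue phospho-ERK measurements and a channel blocker.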